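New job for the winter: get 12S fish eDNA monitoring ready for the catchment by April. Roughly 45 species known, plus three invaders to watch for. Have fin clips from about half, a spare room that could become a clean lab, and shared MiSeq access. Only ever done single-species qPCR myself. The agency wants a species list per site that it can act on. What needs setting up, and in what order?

Start with the reference library and clean room, as both take longest. Choose MiFish-U or Tele02, check all 48 species for reference coverage and indistinguishable relatives, then sequence clips to fill gaps, invaders first. Check that the amplicon region of each downloaded reference clusters with independently identified members of its species, since a mislabelled record can give a perfect match to the wrong name. Keep tissue and PCR products out of the clean room, and give it dedicated equipment.

By December, agree reporting rules with the agency, including confirmation of invaders by resampling and qPCR, and book MiSeq slots.

In January, test the workflow and a DADA2 pipeline on a mock community. In February, pilot at sites with electrofishing records, using three 1 to 2 litre samples each, at least four PCR replicates, unique dual indexes, and field, extraction and PCR blanks.

Keep March for repeats. If you slip, freeze April's filters or outsource that batch.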